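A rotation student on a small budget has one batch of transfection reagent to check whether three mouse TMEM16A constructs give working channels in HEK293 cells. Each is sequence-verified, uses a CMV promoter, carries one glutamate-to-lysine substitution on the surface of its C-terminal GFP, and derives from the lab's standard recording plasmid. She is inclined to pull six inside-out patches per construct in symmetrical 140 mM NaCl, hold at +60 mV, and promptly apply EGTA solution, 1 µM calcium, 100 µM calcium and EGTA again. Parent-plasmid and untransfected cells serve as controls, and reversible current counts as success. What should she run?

Inside-out recording of TMEM16A requires that the channel reach the plasma membrane and open when calcium binds within its transmembrane region. These substitutions are unlikely to disturb either step. Glutamate-to-lysine changes at the channel's calcium-binding site could be severe, but these lie on the surface of an attached GFP, in a plasmid the lab already records from. A single surface charge reversal will probably leave GFP folded, and any serious effect on trafficking would appear as missing current relative to the parent.

Rundown is the most plausible source of a false negative, because excised patches lose PIP2 and channel activity fades, especially in high calcium. Prompt application, with 1 µM preceding 100 µM, already limits that risk, and partial rundown matters little for a yes-or-no question. The high concentration should also reveal a channel with reduced calcium sensitivity. An occasional patch may seal into a vesicle or contain few channels, but six failures would be unlikely for a working construct if the parent patches respond reliably.

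False positives are similarly well covered. Symmetrical NaCl does not distinguish chloride current from leak by reversal potential, but leak should not rise with calcium and disappear on return to EGTA. Endogenous calcium-activated currents in HEK293 cells are usually small beside those of overexpressed TMEM16A, and the untransfected patches will show their size. Holding at +60 mV provides ample driving force and favours opening. Ion substitution or full concentration-response curves would spend time on properties she has not set out to measure.

She should run the experiment as proposed, counting a construct as functional when it gives reversible calcium-activated current clearly above that of untransfected cells.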